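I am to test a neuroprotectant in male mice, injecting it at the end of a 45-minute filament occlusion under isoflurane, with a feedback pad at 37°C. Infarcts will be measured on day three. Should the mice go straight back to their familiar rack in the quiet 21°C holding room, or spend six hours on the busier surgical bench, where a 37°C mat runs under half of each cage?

The rack would spare them some disturbance, but it withdraws support the moment they look awake. A body that has had something regulated for it may not be ready to take the job back, and until it is, its surroundings set the direction of drift.

Here the support is heat, and the surroundings are sixteen degrees below body temperature. Cooling protects the brain, so I could shrink my control infarcts, or credit the drug with a benefit that needs the cold.

Rats kept at 37°C during isoflurane surgery can sink to about 34.5°C some 45 minutes after waking at 21°C, even on vehicle. Their thermoregulation probably recovers more slowly than the gas clears, and stroke fever can't be trusted to compensate. I suspect that mice, being smaller, cool too, though I can't borrow the numbers.

I'll choose the bench, where they can move on and off the heat. First I'll pilot it in sham and stroke mice, with implanted loggers reading every five minutes for 24 hours, and extend the warming if they fall below 36°C.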